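Living things taken out of context often give way to stresses they otherwise tolerate. My reading offers two examples. In oxygen-poor culture, duodenal lining can be destroyed by ordinary fasting levels of bile, yet stay intact when gut bacteria are included. The protection is unexplained, and testing bile alone misses it.

Likewise, wheat that resists bunt fungus in the field can become diseased after long artificial chilling and greenhouse growth, probably because cold weakens some defences. Both convenient tests overstate frailty.

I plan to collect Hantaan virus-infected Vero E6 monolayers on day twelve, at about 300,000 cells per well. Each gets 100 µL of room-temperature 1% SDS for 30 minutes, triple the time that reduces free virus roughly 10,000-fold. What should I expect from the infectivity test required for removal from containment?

My timing is borrowed from virus without its cells, the counterpart of lining without bacteria or wheat indoors. The apparent safety margin could therefore be imaginary. Those errors discard something useful, whereas mine would declare something dangerous safe, so I must let a single positive disqualify a treatment.

I should expect growth. Despite its strength and its effect on free virus, unheated 1% SDS leaves these monolayers infectious. Milder 0.5% NP-40 for 30 minutes leaves none detectable, which no analogy would have told me. I will submit that for validation instead, removing detergent and allowing at least 7–9 days on fresh cells before an immunostained plaque assay, with spiked lysate to check that survivors could grow.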